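A Gaussian process can turn scattered simulation estimates into a smooth free energy curve. If its noise is fixed at the measured sampling error, however, it has no allowance for its own imperfections, and bends the curve to chase them.

Molecular energy models add interactions to single-atom terms. Setting those terms from the average training energy makes loose atoms as stable as the molecule. Unsampled barriers can then become dips, probably because the fitted interactions lack a deep binding well.

In both, a wrong setting deforms whatever remains adjustable.

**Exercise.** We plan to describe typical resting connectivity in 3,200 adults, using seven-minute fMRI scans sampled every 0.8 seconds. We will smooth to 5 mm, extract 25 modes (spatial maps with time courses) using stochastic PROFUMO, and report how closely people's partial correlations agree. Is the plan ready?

**Solution.** The mode count is imposed, like the noise level and atomic terms, so the connections must accommodate any error in it. Each broad network gets one time course, which probably blends distinct signals and creates false connections that vary by person. We would conclude that people have little in common.

Add fits at 100 and 150 modes. With this method and a large cohort, the broad networks remain, overlapping modes capture their subcomponents, and connectivity becomes sparser and far more alike across people, even with short scans. Before comparing fits, count the non-empty, non-artefactual modes at group and subject level. Classic PROFUMO can eliminate all but about 40, and the stochastic version alone doesn't guarantee more.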